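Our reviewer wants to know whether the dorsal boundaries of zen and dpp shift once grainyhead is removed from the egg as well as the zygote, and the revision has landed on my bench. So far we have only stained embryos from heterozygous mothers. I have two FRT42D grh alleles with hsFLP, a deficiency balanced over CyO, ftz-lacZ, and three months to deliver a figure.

I cannot spend a generation waiting for flies that never emerge, which rules out the standard 2R ovoD stock. It fails to complement grh alleles, presumably because the transgene landed in the gene. X-ray-induced clones are unattractive too, as they are suspected of disturbing patterning.

So each allele goes over FRT42D ubi-GFP. Larvae get 37°C for ninety minutes, two days running, and I mate the non-Curly virgins to deficiency males, with a separate cage for wild-type males. Neither father may carry GFP. After calibrating my eye on fluorescent and plain stocks, I will lift out the unfixed embryos that do not glow, because these had mutant germlines. Yield will be low, so both probes go into one hybridization.

What can the legend honestly claim? A blank lacZ channel will not prove that an embryo inherited the deficiency, since loss of maternal grh may silence ftz-lacZ. I will check for stripes in roughly half, and otherwise label the embryos as maternally mutant with undetermined zygotic genotype. Agreement between alleles will argue against a linked maternal-effect mutation.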